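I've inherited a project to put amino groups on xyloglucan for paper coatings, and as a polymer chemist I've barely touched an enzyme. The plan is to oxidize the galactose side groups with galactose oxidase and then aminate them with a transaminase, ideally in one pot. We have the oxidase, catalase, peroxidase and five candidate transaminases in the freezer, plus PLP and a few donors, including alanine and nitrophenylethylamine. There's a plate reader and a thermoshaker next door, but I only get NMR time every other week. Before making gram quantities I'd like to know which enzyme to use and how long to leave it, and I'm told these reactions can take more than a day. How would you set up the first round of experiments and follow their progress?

I'd oxidize one batch of xyloglucan, screen all five transaminases on it with nitrophenylethylamine, and confirm the best two by NMR. Separating the steps initially shows you which one needs work.

- Oxidize about 200 mg at 5 mg/mL in 50 mM phosphate, pH 7, at 25 °C. Start with roughly 1 U oxidase, 1 U peroxidase and 100 U catalase per mg of polymer, stirring overnight with plenty of air. Save some for NMR.
- Screen in 200 µL volumes containing 2.5 mg/mL oxidized polymer, 10 mM donor, 0.1 mM PLP and 0.5 mg/mL transaminase, at pH 7.5 and 30 °C in the dark. Thaw enzymes on ice and add them last.
- Include controls without transaminase, with unoxidized polymer, and with 1 mM pyruvate replacing polymer to check that each enzyme accepts the donor.
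- Use quadruplicate wells in a clear plate, reading at 0, 2, 6, 24, 48 and 72 hours.

The donor gives a red precipitate that reads unreliably in suspension. Seal with clear adhesive PCR film and shake film side down at 600 rpm, so it collects on the adhesive as a transparent layer. Read upright through the film at 440 nm, averaging nine positions per well, then invert again. Never replace the film, since it holds your signal.

Calibrate with 0.1 to 1 mM pyruvate reacted to completion, stay within that range, and check that seals and standards hold over three days. Color measures donor consumption, so it only estimates amination.

Repeat the best two on 20 mg of polymer per time point with 100 mM alanine, which avoids staining your product. Use L-alanine for S-selective enzymes and D-alanine for R-selective ones. Stop at 24, 48 and 72 hours by heating at 95 °C for 10 minutes, then spin, dialyze and freeze-dry, so everything fits one NMR session. Digestion with a xyloglucan-active endoglucanase sharpens the spectra, and HSQC should show the new aminomethyl carbon near 41 ppm.

Choose the shortest time giving near-maximal amination. If conversion stalls, add fresh enzyme or remove pyruvate with lactate dehydrogenase and NADH. Oxidized xyloglucan can gel and trap pigment away from the film. If so, run both steps together with less oxidase. For one pot, keep catalase in, because peroxide can damage the transaminase.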